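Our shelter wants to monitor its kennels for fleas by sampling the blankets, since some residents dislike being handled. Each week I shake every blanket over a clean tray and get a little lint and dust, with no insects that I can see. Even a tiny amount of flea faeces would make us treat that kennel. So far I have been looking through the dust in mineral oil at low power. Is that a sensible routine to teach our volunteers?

Add a wet-paper test, because a stray fragment is easily lost among lint under the microscope, while its dissolved blood makes a noticeable ring. Halve the dust before oiling anything. Give one portion three drops of water on white blotting paper, let it dry for ten minutes, knock off the dust and look for reddish rings. Examine the other portion as usual, and act on a positive from either. Scabs can also stain. Paper's advantage is known from dog coats rather than blankets, so compare your two readings and try dust from freshly washed bedding.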